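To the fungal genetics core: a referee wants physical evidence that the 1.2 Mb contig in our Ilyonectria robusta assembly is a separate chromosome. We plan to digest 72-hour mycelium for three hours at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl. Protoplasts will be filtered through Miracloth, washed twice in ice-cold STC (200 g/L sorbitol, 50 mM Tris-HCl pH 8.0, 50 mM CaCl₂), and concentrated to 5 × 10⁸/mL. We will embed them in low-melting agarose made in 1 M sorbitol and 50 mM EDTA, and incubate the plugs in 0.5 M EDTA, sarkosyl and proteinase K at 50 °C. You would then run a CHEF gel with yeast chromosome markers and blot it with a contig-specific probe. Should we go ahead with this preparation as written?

We need enough intact chromosomal DNA to see a 1.2 Mb molecule, so let us follow the preparation and look for places where we could lose it.

Osmotic lysis comes first. The 0.7 M NaCl is a standard stabilizer for fungal protoplasts, 200 g/L sorbitol is about 1.1 M, and the agarose contains 1 M sorbitol. The protoplasts are therefore supported at every transfer. Mycelium at 72 hours may digest less readily than young germlings, but we have a strong enzyme mixture, and we will see any shortfall when we count the protoplasts, before committing to plugs.

The calcium deserves a closer look. If we assume equal volumes of suspension and agarose, we have 25 mM calcium and 25 mM EDTA, leaving little free chelator while the plugs set. Would that let nucleases cut the DNA? At that stage the chromosomes are still inside intact protoplasts, and filtration and two washes have removed most of the crude digestion enzymes. Deliberate lysis comes only in 0.5 M EDTA, which greatly exceeds the carried-over calcium, with sarkosyl and proteinase K destroying the nucleases. So the calcium does not give us a good reason to change the buffer.

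Next we can check the loading. Assuming a 60 Mb genome, one nucleus per protoplast and the same twofold dilution, a 100 µL plug holds about 1.6 µg of DNA. That is a reasonable CHEF load and ample for hybridization, and extra nuclei would only raise it moderately.

Finally, would the result answer the referee? Budding yeast chromosomes span roughly 0.2 to 2.2 Mb and bracket our target well. Larger chromosomes may remain compressed near the top, but we do not need to resolve them. A discrete hybridizing band near 1.2 Mb would support a separate chromosome, whereas signal confined to much larger DNA would argue that the contig belongs to something bigger. Random breakage would give a smear and would not imitate a sharp band, and the specific probe identifies our contig even if another chromosome migrates with it.

I am fairly confident that this will give usable plugs, and we should go ahead with the preparation as written.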